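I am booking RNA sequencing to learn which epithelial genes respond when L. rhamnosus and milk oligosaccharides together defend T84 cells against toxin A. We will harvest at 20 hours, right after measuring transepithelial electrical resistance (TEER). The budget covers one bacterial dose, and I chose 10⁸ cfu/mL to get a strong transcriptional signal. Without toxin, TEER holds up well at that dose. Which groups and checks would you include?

Overnight protection by lactobacilli with oligosaccharides does not keep rising with inoculum. It can crest near 10⁵ cfu/mL and be lost beyond 10⁷, so you risk sequencing cells that were never protected. Your toxin-free check cannot detect this, as the harm from too many bacteria may emerge only during challenge. Locate the dose by TEER before paying for libraries.

1. Calibrate your toxin lot so that unprotected monolayers retain roughly 20% of their starting TEER at harvest.
2. Set the oligosaccharides low enough to protect by less than 10% on their own, starting from 5 mg/mL.
3. Rinse the bacteria free of MRS broth, which is itself protective. Make six tenfold dilutions spanning 10³–10⁸ cfu/mL, and test each with and without oligosaccharides.
4. Take baseline readings and apply the treatments directly to the epithelium. Include oligosaccharides alone, medium alone and 20% MRS. Challenge all of them after two hours.
5. Express each 20-hour reading as a fraction of baseline, R. Then calculate P = 100 × (R_test − R_toxin)/(R_MRS − R_toxin).
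6. Take the inoculum with the highest P_combined − P_bacteria − P_oligosaccharides. Add further dilutions if it lies at a boundary. Verify it in an independent run, since the expected optimum rests on few experiments with one strain.
7. Measure final bacterial counts, pH and cell viability. Check killed bacteria with oligosaccharides, live bacteria with lactose, and medium pH-matched with lactic acid, all under challenge.
8. At the verified dose, sequence replicates of untreated cells, toxin alone, and toxin with bacteria, oligosaccharides or both. Confirm protection in the very inserts you harvest.

Protected cultures may end near pH 5. Do not discard them or add buffer, which could interfere with protection. Sequence the challenged, acid-matched control too, so that you can distinguish genes responding to acidity from those associated with a preserved barrier.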